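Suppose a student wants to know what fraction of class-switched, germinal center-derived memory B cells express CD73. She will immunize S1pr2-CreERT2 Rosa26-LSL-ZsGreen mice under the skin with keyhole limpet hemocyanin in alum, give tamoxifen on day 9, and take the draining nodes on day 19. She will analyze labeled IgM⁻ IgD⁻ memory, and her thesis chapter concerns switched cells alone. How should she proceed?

Think back to when this mouse can mislead us. The driver marks activated B cells along with germinal center cells. After protein in alum, as much as half of the labeled memory shows little recent division, and those cells may have arisen outside the germinal center. Not every lab sees the same thing, so someone making a claim about all labeled memory has to check what that pool contains.

Now look at her population. It is IgM⁻ IgD⁻. The little-divided cells rarely switch, so her gate already removes nearly all of them. It also leaves out plenty of highly divided, unswitched memory, but she is claiming nothing about those cells. Her gate and her question match, and the ordinary experiment is the right one.

Let's walk through it. She immunizes on day 0 and gives 12 mg of tamoxifen by mouth on day 9. On day 19 she collects the draining nodes and makes a single-cell suspension from each mouse. She blocks Fc receptors, then stains with a viability dye and antibodies against B220, CD38, GL7, IgM, IgD and CD73, using her usual compensation and gating controls.

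At the cytometer, she selects live, single B220⁺ cells. She takes the CD38⁺ GL7⁻ population, which sets aside current germinal center cells and GL7⁺ activated cells. Within that she takes the ZsGreen⁺ cells, and within those, the cells lacking both IgM and IgD.

For each mouse, she divides the number of CD73⁺ cells in that final gate by the total number in the gate. She then summarizes across animals, treating each mouse as one replicate, and reports the result as the CD73⁺ fraction of switched, germinal center-derived memory labeled by the day 9 dose.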